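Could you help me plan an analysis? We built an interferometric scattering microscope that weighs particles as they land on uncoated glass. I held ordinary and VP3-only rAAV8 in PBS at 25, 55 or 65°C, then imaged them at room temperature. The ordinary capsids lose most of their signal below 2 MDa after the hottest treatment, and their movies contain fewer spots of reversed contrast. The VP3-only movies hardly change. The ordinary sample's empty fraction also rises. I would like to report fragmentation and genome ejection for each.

Those reversed spots are the clue, because they mark particles leaving the glass and they dwindle together with your small signals. Brief capsid contacts probably create much of that low-mass spread. Above about 60°C, ordinary rAAV8 sticks, probably through exposed VP1/VP2 N-termini, while VP3-only capsids keep detaching and so look more fragmented. A buffer blank lacks the capsids needed for this background, and your 25°C sample adheres differently, so subtract neither.

1. Reprocess every movie, retaining reversed contrasts as negative masses, and plot the complete histograms.
2. Count arrivals in the capsid window and departures in its negative mirror. Calculate U = departures/(arrivals + departures). Near 0.5, contact is reversible, and near zero, capsids stay put.
3. Compare U with the counts from 0 to 2 MDa and from −2 to 0 MDa. If both follow U, suspect an artifact. The mechanism is inferred, so this check matters on your own optics. Subtracting one side from the other is not a validated correction.
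4. Run sedimentation velocity on the same material at 230 and 260 nm. If nothing trails the capsids, call the spread background. Until then, leave it unassigned.
5. Image each sample with and without nuclease. Heat can release real genomes, whose peak will disappear on digestion. Tethered DNA can also keep a capsid at full mass until it is digested.
6. Calculate empty/(empty + full), accepting only values above the mean plus three standard deviations of an independently verified full-only control.
7. Before claiming ejection, heat verified empty-free material, or follow both populations against spiked pBR322 on APTES-coated glass. Preferential loss of full capsids also raises the ratio.
8. Measure absorbance before and after a low-speed spin to catch large aggregates that your microscope may miss.

Do the first three steps now, since they need only your existing movies and could overturn the comparison.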